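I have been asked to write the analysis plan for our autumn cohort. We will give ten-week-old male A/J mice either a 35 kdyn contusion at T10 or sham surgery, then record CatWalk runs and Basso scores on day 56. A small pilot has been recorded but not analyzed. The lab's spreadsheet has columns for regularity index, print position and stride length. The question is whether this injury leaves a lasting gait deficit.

I should make girdle support the primary outcome and four-paw support the secondary one. The strain decides this. Even uninjured A/J mice have regularity near 50%, abnormal print positions and short strides, so all three spreadsheet columns could look alike across groups despite a real deficit. The way a mouse shares support among its paws can still change when its step order is already poor.

For girdle support, I will add the time on just the two forepaws to the time on just the two hindpaws, divide by total analyzed time and multiply by 100. Four-paw support uses time on all four. Each mouse contributes its mean over at least three unbroken runs.

This ranking has a narrow evidence base, so I need to check it in our pilot. That also gives me a group size, about 16 × (SD/difference)² for 80% power at two-sided α = 0.05.

I will test against concurrent A/J shams without predicting a direction, repeat with speed as a covariate, and see whether the Basso scores agree.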